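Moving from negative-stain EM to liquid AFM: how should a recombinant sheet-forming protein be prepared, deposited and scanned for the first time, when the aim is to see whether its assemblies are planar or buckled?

Start with His-tagged protein adsorbed sparsely on fresh mica, and image it in buffer with gentle tapping. Both the surface and the tip can flatten a buckled sheet, so vary adhesion and force before trusting the shape.

1. Keep the tag and its linker, and finish with gel filtration. A flexible cationic tag can hold the sheet just above the negative mica, probably leaving it freer to bend, though this may not work for every protein. Check the same batch by negative stain.
2. Use a filtered buffer in which it assembles, ideally mildly acidic so the histidines gain charge. Try 20 mM MES or phosphate at pH 6.5 and 150 mM KCl, without divalent cations.
3. Put 30 µL on freshly cleaved mica, starting with 50 to 100 ng of protein and working up to 10, 30 and 100 µg/mL if needed. Leave it for 15 to 30 minutes in a humid chamber, then rinse gently with buffer, never letting it dry. Aim for isolated patches, with bare mica as a height reference.
4. If nothing sticks, lower the pH by half a unit before adding 5 to 10 mM magnesium chloride, since direct adhesion may hide curvature. Polylysine-coated mica is a rougher fallback.
5. Fit a sharp cantilever of about 0.1 N/m and let it settle in liquid for 30 minutes. Tap at 1 to 3 nm amplitude with the setpoint near 90% of free amplitude, or use PeakForce at 50 to 100 pN, which is often easier for beginners.
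6. Survey 2 to 5 µm fields at 1 to 2 lines per second, then zoom to 200 to 500 nm.
7. Level the height images with a first-order fit to bare mica only, because fitting across patches can create false bowls and rims.

Planar sheets give level plateaus with steps of one molecular thickness, slightly more if tethered. Real buckling gives domes, ripples or raised edges that agree in trace and retrace, persist when you rotate the scan, and often flatten reversibly with force. Tags can also change packing, so check that curvature survives a different linker or a short lysine tag.

Compare two preparations, including sheets grown on mica and sheets assembled in solution, and image a buffer-only blank. If everything looks flat but you still suspect curvature, cryo-electron tomography will show the shape without the mica.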